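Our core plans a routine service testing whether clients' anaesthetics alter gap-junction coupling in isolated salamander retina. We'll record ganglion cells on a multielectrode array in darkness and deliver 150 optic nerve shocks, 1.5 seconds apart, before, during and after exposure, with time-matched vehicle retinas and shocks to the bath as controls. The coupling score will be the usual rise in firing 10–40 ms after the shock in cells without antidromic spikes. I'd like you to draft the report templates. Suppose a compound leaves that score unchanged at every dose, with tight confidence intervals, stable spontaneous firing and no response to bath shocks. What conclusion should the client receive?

An unchanged score means unchanged coupling only if the score depends on gap junctions, so I need to work out what else could raise firing 10–40 ms after a shock.

Direct stimulation by stray current is addressed by the bath shocks. Field effects from the volley should last only a few milliseconds, making them a poor explanation for the whole window. Vehicle retinas cover drift, stable spontaneous firing argues against a large change in excitability, and tight intervals rule out simple lack of precision.

Potassium is harder to dismiss. A nerve shock fires many ganglion cells and axon bundles almost together, releasing potassium into a narrow extracellular space. If I guess a local rise of 0.2–0.5 mM on a background of 2.5 mM, the potassium equilibrium potential shifts by about 2–5 mV. Even part of that rivals the millivolt or so I would expect through electrical synapses. Diffusion over five to ten micrometres takes roughly ten to a few tens of milliseconds, right in the scoring window. The 1.5-second spacing limits accumulation between shocks but leaves each transient intact. The nerve may also contain efferent fibres, whose chemical synapses could act at similar latencies.

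Both routes require a nerve volley, so both would vanish with bath shocks, and both could excite cells without antidromic spikes. My estimate does not show that either dominates, but nothing in the design shows that junctions do. A compound could therefore close junctions and leave a precisely measured score almost unchanged.

That is a real risk of a false negative, so my template would read: "The compound did not alter short-latency firing evoked by optic nerve stimulation at the concentrations tested. Its effect on gap-junction coupling is undetermined, because this response has not been shown to depend on coupling." Before offering this as a coupling assay, I would test whether a blocker such as meclofenamic acid suppresses the score while sparing antidromic spikes, confirming uncoupling by tracer spread. If the score survives, the service needs a different readout.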